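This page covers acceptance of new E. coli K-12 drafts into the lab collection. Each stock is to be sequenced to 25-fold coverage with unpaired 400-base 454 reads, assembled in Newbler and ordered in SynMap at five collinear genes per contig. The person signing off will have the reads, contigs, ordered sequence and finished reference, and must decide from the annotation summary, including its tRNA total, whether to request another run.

1. Expect about 46 tRNA genes against the reference's 86. Nearly all the rest belong to tandem clusters and rRNA operons at contig breaks, which the reads probably cannot span.
2. Scan the reference, all contigs and the ordered sequence with one predictor and identical settings, to separate prediction, assembly and ordering losses.
3. Align and tally by locus, because totals hide isolated losses. Search the raw reads before recording any deletion.
4. Keep all contigs and request no rerun for tRNA count alone, since the shortfall persists at 50-fold.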